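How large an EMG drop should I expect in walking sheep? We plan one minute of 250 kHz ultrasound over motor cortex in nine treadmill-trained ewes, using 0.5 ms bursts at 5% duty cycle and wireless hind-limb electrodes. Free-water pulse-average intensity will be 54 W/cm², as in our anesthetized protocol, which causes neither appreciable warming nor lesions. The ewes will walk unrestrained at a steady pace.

Best answer: Look first at where your intensity comes from. You are taking a number vetted in unconscious animals and applying it to conscious ones. Temperature and histology tell you about injury. They cannot tell you whether a waking animal will carry on normally, and any measurement of steady activity depends on its doing so.

With skull transmission of about 0.26, you will deliver roughly 14 W/cm² in situ. Expect most of your ewes to shake their heads or move abruptly. Scalp sensation is one possibility, since the skin meets the beam before the skull weakens it, but the cause is unknown and it need not be pain. Those movements could easily bury a suppression of a few percent, and you might conclude that the method fails.

Awake sheep generally need a much lower intensity than anesthetized ones, even at your low duty cycle. Before collecting data, give each ewe about ten seconds of sonication. Whenever she reacts, turn it down and try again, until she stays undisturbed. Many will finish near 5 W/cm² in situ, or about 19 in free water. Match that in her off-target sessions. At the tolerated dose, look for a reversible contralateral decrease of about 4–8%, treating that as a planning estimate from limited evidence.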